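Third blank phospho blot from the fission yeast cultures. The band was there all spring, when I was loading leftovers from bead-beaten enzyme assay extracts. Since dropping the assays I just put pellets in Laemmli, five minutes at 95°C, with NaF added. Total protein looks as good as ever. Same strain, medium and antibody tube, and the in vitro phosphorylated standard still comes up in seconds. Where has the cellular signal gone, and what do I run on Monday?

I suspect the switch to boiling. Hot SDS extraction can erase the signal at some phosphosites while sparing total protein, even with NaF, and your standard bypasses that step. Heat itself may not be the cause, so test it separately.

Alternatively, the spring phosphorylation happened during preparation. Kinases can keep working in native extracts, especially with ATP and magnesium, and harvesting can trigger stress signalling. Poor extraction is also possible if "total protein" means a stain rather than your target.

On Monday, split one culture:

1. Boil one portion as you do now.
2. Quench another with TCA to 20% before spinning. Bead-beat in TCA, wash with acetone and dissolve in unheated Laemmli, neutralising with Tris if yellow. This best represents the living cells.
3. Bead-beat the rest as in spring, cold with 50 mM NaF, sampling into Laemmli immediately and after the usual wait. Leave half of each unheated and give half five minutes at 95°C.
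4. Incubate some native extract for 20 minutes at 30°C with either 1 mM ATP and 5 mM magnesium, or excess EDTA. Load unheated.
5. Blot for phospho and total target, including your standard and any spring leftovers.

If beads restore the band, go back to them, and skip heating if it removes the signal. If TCA shows it, that prep works too. If TCA is blank and the band grows with time or ATP, but not in EDTA, it may have formed in the tube, and the spring conclusions need revisiting. If only spring leftovers show it, compare culture density and harvest handling.

Before calling the site unphosphorylated in cells, immunoprecipitate from a diluted, unheated urea extract to check for low occupancy.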